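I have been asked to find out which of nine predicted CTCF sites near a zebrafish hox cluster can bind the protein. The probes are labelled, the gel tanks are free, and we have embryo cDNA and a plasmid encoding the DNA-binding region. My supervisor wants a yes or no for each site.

A "no" will depend on which protein I use. In Drosophila, CTCF's eleven zinc fingers alone can leave genuine sites unshifted that the whole protein binds. That may not hold in fish, so I should check. I'll express full-length GST-CTCF in E. coli, which yields active protein for the fly version, and confirm that mine is intact. Then I'll titrate both constructs at equal molarity, with GST alone, a known site and unrelated DNA as controls. Fingers-only blanks stay inconclusive. I'll write "no" only where full-length protein shifts the known site but never the candidate.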